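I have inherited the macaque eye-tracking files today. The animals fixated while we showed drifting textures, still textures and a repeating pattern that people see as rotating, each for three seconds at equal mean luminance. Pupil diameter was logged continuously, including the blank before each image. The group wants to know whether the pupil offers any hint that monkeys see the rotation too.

These traces arise as light and image content jointly drive the iris. In humans, categories can diverge by 350-500 ms, with illusions briefly constricting the pupil, so skipping the first second could leave me only a rebound.

I will average baseline-corrected diameter across all three seconds, then fit diameter = a + b × time over roughly 400-650 ms and compare slopes within animals. That timing is tentative and human, so I will check it in pilot macaque traces. Before suggesting perception, I need a non-rotating lookalike matched for luminance, contrast and spatial frequency.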